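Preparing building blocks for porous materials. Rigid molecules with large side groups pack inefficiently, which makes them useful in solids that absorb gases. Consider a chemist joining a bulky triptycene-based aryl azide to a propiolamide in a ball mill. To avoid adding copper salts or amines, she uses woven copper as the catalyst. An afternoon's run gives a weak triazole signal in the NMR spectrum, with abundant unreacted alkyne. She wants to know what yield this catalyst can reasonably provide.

The capability of copper mesh should be assessed with sodium ascorbate present and after six to eight hours of milling. With bulky reactants, a brief run on the metal alone can underestimate it severalfold. The reductant is easily overlooked because copper(0) needs oxidation to become active, but it may liberate and preserve copper(I) from the oxide film. This explanation remains tentative.

Begin by establishing the azide's thermal and impact stability. Residual sodium azide must be removed, since it gives explosive compounds with both copper and dichloromethane. Charge a 1.5 mL steel jar with five 3 mm balls, 0.025 mmol each of alkyne and ascorbate, and 0.0375 mmol of azide. Add 8 mg of acid-washed, dried mesh per milligram of alkyne and 0.23 µL of dichloromethane per milligram of solids, mesh included.

Operate at 30 Hz and determine the NMR yield after three, six and eight hours, extending the run until it levels off. Any comparison with a copper salt must use matching times. Because this practice rests on a few milligram-scale examples, confirm the benefit with a control lacking ascorbate, and repeat the time course when scaling up.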